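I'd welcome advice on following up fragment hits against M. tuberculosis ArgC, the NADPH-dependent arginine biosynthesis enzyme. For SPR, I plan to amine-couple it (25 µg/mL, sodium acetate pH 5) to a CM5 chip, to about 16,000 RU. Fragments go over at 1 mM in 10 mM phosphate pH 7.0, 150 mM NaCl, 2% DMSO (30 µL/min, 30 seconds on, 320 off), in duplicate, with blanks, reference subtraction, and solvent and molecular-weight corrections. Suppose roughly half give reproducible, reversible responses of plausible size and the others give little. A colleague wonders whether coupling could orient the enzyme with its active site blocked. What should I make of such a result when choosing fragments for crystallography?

I'd start with how much signal this surface can give. With a subunit of roughly 37 kDa, 16,000 RU and a 200 Da fragment, I estimate about 85 RU at saturation. A fragment with a dissociation constant of 1 mM would give roughly 40 RU.

Could coupling hide the active site? It could on some molecules, but amine coupling uses various surface lysines, and ArgC is oligomeric, so I expect mixed orientations with many sites exposed. Even losing half would leave about 20 RU. Blockage, or damage at pH 5, would have to be nearly complete to erase such binding, and nothing here suggests that.

I also wonder about nonspecific binding at 1 mM. Sticky or aggregating compounds tend to give oversized or slowly reversing signals, whereas these are plausible and reversible after correction, with many fragments giving little. Half responding is reasonable for compounds already selected as hits.

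I'd therefore take the responders forward as credible binders, prioritising solubility, chemical diversity and corrected response. Crystallography will show where they bind, which this assay cannot. I'd give the others lower priority, since they may bind more weakly or need cofactor, and I wouldn't delay soaking over the orientation concern.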